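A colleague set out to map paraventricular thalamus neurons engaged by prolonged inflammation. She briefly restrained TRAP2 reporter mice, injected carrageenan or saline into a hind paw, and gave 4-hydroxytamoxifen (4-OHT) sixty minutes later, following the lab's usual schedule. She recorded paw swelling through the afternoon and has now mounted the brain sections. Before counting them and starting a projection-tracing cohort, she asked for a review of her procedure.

The schedule needs testing before any tracing begins. This nucleus responds readily to restraint and other stressors, so CreER present at sixty minutes probably reflects the injection procedure as well as inflammation. Subtracting saline counts can estimate the added labeling, but cannot show which axons belong to inflammation-responsive cells.

Carrageenan inflammation builds over hours, which makes waiting practical. She should give 4-OHT two or five hours after carrageenan or saline and include animals receiving 4-OHT alone. All should have five days of habituation, single housing from three days before until one day after, and the same fresh aqueous formulation at 50 mg/kg.

Using matched sections, she should express each mouse's thalamic cell density relative to its primary visual cortex density, once that reference proves unaffected by treatment. The right delay leaves saline near the 4-OHT-only level and carryageen clearly higher, even if earlier sections look fuller.

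Five hours has only tentative support, from formalin in the amygdala, and needs confirming here. It would favor the sustained response over the earliest one.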